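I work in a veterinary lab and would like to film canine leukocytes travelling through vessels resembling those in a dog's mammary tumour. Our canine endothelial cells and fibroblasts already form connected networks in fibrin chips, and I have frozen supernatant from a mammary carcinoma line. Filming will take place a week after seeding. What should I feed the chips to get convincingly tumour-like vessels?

Begin with one part supernatant to two parts fresh medium, starting 48 hours after seeding. Half or more may boost tumour-associated markers, but it risks vessels too misshapen to carry your leukocytes. Remove added VEGF and FGF from all chips at 24 hours, the timing that suits this dose, and keep them in a parallel pilot set, because untreated networks sometimes perfuse well with them. This guidance derives from a single colorectal line, so try weaker mixtures on your canine cells too. Pick one that makes vessels tortuous yet consistently passes 70 kDa dextran on day seven.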